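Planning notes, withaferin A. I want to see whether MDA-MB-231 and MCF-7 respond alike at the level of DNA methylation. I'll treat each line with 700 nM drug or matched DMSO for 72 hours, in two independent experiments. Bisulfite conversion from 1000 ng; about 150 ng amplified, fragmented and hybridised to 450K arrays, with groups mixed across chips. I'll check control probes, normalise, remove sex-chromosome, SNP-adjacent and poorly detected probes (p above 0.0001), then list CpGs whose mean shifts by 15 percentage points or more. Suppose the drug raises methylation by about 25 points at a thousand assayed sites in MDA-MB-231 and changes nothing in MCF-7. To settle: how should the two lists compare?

A cell placed in 700 nM withaferin A meets a thiol-reactive compound that enters quickly and begins modifying proteins. Over the next hours it mounts oxidative and protein-folding stress responses, and over three days it may slow its cycle or die. Methylation changes far more slowly, as marks are added or fail to be copied at replication. During washing and harvest, the cell's signalling may shift within minutes, but its methylation pattern will barely move. Once the DNA is extracted and converted, the pattern present at 72 hours is fixed for measurement.

The first concern is that the harvested cells are survivors, so a gain could reflect selection of an already methylated subpopulation. A 25-point shift would require replacement of at least a quarter of the population, which is conceivable at a growth-inhibitory dose. That would matter when explaining the mechanism, but the stipulated gain would appear in the recovered DNA either way.

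The second concern is that two experiments across more than 400,000 probes could yield spurious gains. For well-detected probes, replicate scatter is roughly two to three percentage points, and a difference between means of two has similar scatter. A null site must therefore stray by about five standard deviations or more to qualify, whereas a true site sits ten points above the cutoff. Some probes are noisier and will slip through, but producing hundreds of false calls would probably require a poor array or uneven conversion. The DNA input is adequate, control probes would reveal gross failures, and mixing groups across chips keeps chip effects from tracking treatment.

The lists should therefore differ sharply. MDA-MB-231 should yield most of the thousand sites, nearly all as gains, less those removed by filtering and a few whose measured shift falls short. MCF-7 should yield a short background list, roughly a handful to a few tens, with little overlap. This would correctly show that the lines respond differently at the assayed CpGs under this exposure.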